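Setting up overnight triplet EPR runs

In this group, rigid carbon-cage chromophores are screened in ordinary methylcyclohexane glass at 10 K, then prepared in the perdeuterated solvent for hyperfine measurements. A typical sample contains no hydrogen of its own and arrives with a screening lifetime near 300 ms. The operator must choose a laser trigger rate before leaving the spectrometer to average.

1. Multiply the screening lifetime by 1.4, giving 420 ms here. Decay through the matrix adds to intrinsic decay, and deuteration can remove roughly 1 s⁻¹ even for a hydrogen-free solute. Against a total near 3 s⁻¹, that is substantial.

2. Calculate a provisional ceiling from f ≤ 1/[τ ln(1/r)], where r is the acceptable carryover between flashes. For 1%, use 0.5 Hz. The screening value would permit about 0.7 Hz and could leave over three times that carryover.

3. Measure the lifetime in the actual tube. This step matters most, because the multiplier is poorly established across compounds and solvents. Flash at 0.25 Hz and follow the echo for at least 2.1 s.

4. Fit the late absorptive decay apart from the initial polarization loss. It represents the lifetime only when the spins thermalize much faster than the triplets disappear.

5. Update the rate, then halve it as a test. An unchanged lifetime and signal per shot show that recovery is adequate.

6. Log the solvent's isotopic composition and the temperature, so the next operator knows where the value applies.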